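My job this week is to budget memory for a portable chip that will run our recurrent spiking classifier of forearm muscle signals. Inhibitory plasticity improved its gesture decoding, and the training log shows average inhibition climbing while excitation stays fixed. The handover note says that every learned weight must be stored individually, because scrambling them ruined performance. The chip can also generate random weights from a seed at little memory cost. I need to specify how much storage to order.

The climb in average inhibition catches my eye, because it alone might deliver the gain. Scrambling can deprive heavily driven neurons of inhibition, so that failure cannot justify the storage. I will generate untrained weights from the original distribution and multiply inhibition by the final inhibition-to-excitation ratio divided by the starting ratio. With learning off and inputs unchanged, I will check for comparable firing and retrain the readout. If held-out accuracy matches the trained classifier's across seeds, even on our hardest gestures, a seed and a scale factor can replace the recurrent weight table.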